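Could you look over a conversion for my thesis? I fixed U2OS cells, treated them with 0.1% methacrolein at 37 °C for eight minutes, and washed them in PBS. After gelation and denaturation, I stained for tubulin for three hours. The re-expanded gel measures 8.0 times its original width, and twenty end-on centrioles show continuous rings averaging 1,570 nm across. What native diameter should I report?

Dividing by the gel factor misleads when cells sit in methacrolein well beyond 7–10 minutes, because dense structures then swell less than their surroundings. Yours had eight minutes followed by washing, so that concern does not apply. The three-hour step was antibody staining, which has no bearing on anchoring.

Use the ordinary conversion, in which 1,570 nm divided by 8.0 gives about 196 nm. Scale each ring the same way to obtain the spread, and report the result as the tubulin ring diameter, together with the gel factor and anchoring conditions.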